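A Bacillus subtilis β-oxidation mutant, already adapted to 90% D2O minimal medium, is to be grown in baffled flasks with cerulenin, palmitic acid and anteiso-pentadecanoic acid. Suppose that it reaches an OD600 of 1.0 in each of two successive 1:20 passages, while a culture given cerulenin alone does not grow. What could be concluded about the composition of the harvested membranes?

Model answer: Heavy-water shock cannot explain the stalled culture, because the cells were adapted beforehand.

Both observations concern growth, whereas the question concerns composition. A supply can be too small to sustain growth alone and still add appreciably to a pool that is being diluted. Purity inferred from growth is therefore an upper limit.

The results would show that cerulenin prevents growth and that the supplied acids rescue it. They would not show that native chains had fallen to the calculated 0.25%, and quoting that figure would probably overstate replacement. Limited evidence puts clearance and adaptation in this system at five to eight passages, possibly owing to residual synthesis.

The report should therefore say that two passages were made and that native fatty acids may remain in unknown amounts. To claim replacement, continue passaging, retain the control without fatty acids, and examine methyl esters by GC/MS every time. Stop when unsupplied species, such as iso-branched chains and anteiso-17:0, are undetectable or below a stated tolerance.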